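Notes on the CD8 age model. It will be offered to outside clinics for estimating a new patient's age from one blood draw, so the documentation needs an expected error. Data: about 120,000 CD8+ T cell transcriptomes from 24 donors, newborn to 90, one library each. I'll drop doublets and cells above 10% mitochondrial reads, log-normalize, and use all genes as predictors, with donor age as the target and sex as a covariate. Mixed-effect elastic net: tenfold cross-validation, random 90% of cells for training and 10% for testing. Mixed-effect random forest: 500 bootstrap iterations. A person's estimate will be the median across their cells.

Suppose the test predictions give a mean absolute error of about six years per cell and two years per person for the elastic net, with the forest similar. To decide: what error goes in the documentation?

Let's compare our test cells with a clinic's patient. Each test cell has roughly 4,500 training cells from the same donor and library, all labelled with the right age. The patient has none. With all genes available, the model can recognise donors through genotype-linked expression, expanded clones and ambient RNA, then recall their ages. Any fitted donor random effect makes that easier, and it won't exist for a newcomer. Bootstrapping cells gives the forest the same advantage, so agreement is no reassurance.

Now we ask whether the median cancels the error. It reduces independent cell noise, which is how six years can become two. But a new patient's biological and processing offsets are shared by all their cells, so those remain. With only 24 donors, they could easily dominate.

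We should therefore document neither two nor six years. We need to hold out whole donors, repeat all tuning within the training donors, predict without the held-out donor's random effect, and compare each median with true age. We then report that mean absolute error with its uncertainty and a prediction interval. It will probably be well above two years, but only the rerun can supply the number. It remains provisional until tested on new patients processed at outside clinics.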